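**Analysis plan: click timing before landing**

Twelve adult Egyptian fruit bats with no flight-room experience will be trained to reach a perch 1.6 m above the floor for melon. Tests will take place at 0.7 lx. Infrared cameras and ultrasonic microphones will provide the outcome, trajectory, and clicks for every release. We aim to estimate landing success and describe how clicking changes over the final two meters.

The usual first choice would be to run every session at 0.7 lx. We will avoid this because naive bats may fail to acquire a task that they could perform at that level once it was familiar, leaving almost nobody to analyze.

Inclusion will require two passes, each defined as at least 80% success on two consecutive days. The first must be earned at about 28 lx, after free exploration, using varied release points, three-minute rests after landings, and inaccessible melon as a smell control. The second must be earned at 0.7 lx in the identical layout, with no fixed retraining period.

Success will equal landings divided by releases, including landings after repeated approaches. Direct landings will be a secondary outcome.

On at most one mid-session trial daily, we will offset the perch by 15 cm. These trials will be analyzed separately, with flights or clicks toward its marked former position indicating reliance on memory.

Because this sequence has limited support, we will report individual learning curves. We will not interpret dim performance as excluding vision.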